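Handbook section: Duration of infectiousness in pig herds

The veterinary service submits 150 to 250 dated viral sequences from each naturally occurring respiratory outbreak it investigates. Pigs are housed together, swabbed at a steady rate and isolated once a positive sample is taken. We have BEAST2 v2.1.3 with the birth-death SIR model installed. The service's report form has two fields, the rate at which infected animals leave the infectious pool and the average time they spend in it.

A dated tree carries information about how quickly infections arise and end, but its early growth reflects population size N and per-pair transmission β through their product. Separating those two is where this BEAST2 version can fail. With default priors, N may come out around fivefold high and β around tenfold low. Requests for either warrant a cross-check by approximate Bayesian computation with a tree-shape kernel.

Both fields on this form depend only on removal and sampling rates. BEAST2 estimates those well, and more accurately than the kernel method, so follow the standard procedure.

1. Align the sequences and verify their dates, because the dates set the scale of every rate.
2. Plot root-to-tip distance against date. Without an upward trend, the sequences may hold too little information about timing.
3. Set up the birth-death SIR model with suitable substitution and clock models. Record all priors so that a colleague can repeat the run.
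4. Run two or more chains from different seeds and discard burn-in. Combine them only when they agree and mix well, since a single chain can stall unnoticed.
5. For each posterior draw, take the total rate of becoming noninfectious, which is removal plus sampling. Sampling counts because isolation also ends transmission. If the log already gives the total, use it directly.
6. Take the reciprocal of each draw to obtain the mean infectious period. Enter medians and 95% credible intervals in both fields so that the uncertainty is visible.
7. Confirm with the farm that swabbing effort and isolation were maintained, because the model assumes constant sampling and no transmission afterwards.
8. When adopting a new sampling design, analyse a few simulated alignments with known rates. Support for the model's strengths and weaknesses is limited, and experience differs among laboratories, so local accuracy needs checking.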